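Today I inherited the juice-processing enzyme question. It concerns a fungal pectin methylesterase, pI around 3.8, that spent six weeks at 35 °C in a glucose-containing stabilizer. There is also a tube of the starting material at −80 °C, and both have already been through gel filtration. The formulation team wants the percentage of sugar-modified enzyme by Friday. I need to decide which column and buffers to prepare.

Boronate will do, but that pI makes me wary of the usual 250 mM ammonium acetate with magnesium. Unglycated enzyme could stick and exaggerate my percentage. I'll begin at 100 mM, pH 8.6, without magnesium, and trim salt to shrink the frozen sample's bound peak, stopping before replicates scatter. I'll elute with 400 mM sorbitol, checking that more adds nothing, and report bound over total area for both tubes. Most glycated enzyme should still bind, but these settings are borrowed from another enzyme, so I'll check both fractions' intact masses.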